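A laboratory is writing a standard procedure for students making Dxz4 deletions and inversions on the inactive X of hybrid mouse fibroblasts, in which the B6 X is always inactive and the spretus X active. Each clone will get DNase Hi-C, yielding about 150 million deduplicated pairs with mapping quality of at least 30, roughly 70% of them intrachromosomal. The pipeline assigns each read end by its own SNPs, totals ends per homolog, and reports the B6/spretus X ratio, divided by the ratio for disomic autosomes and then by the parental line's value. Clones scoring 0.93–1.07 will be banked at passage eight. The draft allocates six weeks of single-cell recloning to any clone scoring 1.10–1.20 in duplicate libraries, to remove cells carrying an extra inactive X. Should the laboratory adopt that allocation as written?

Let us start with what the score would mean if it measured only copy number. If a fraction of cells carried a second B6 X, the score would be one plus that fraction, so 1.10 to 1.20 would suggest 10 to 20% abnormal cells. That can happen in cultured fibroblasts. Before spending six weeks, though, we should ask what else could give the same score.

Counting noise is not a serious candidate with 150 million pairs and duplicate libraries. Mapping bias towards B6 should largely cancel against the autosomes and the parental line. We might worry that refolding changes how often a read can be assigned through its partner, but each end is assigned by its own SNPs, so merely redistributing contacts should not alter the totals. The deletion also removes little sequence and would lower the score if anything.

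We are still assuming, however, that each inactive X yields as many reads after editing as before. DNase Hi-C recovers an end only after crosslinked chromatin has been cut and ligated, so yield depends on accessibility and packing as well as on DNA quantity. Dxz4 organises the two superdomains of the inactive X, and deleting or inverting it changes the folding of exactly the homolog in our numerator. Neither the autosomes nor the unedited parent would correct for a resulting change in recovery, and duplicate libraries would reproduce it. We do not know that this effect reaches 10 to 20%, but we cannot exclude it. If it does, subclones would keep the high score, and we might discard correctly edited lines for showing their phenotype.

We should therefore not adopt the allocation as written. A score in that range should trigger DNA FISH, using an X probe outside the edit and an autosomal reference on a few hundred nuclei alongside the parent, with recloning reserved for clones showing excess X copies. That takes days, and we can be confident it is justified even though either cause remains possible.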